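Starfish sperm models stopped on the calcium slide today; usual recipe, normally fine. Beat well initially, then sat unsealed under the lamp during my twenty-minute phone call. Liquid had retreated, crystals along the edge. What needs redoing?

Just that slide. The retreating liquid and crystals show that it dried under the lamp, concentrating the salts and probably warming the models too. They beat well at first, so there's no reason to remake the solutions. Don't try to rescue it with more buffer, because you won't know the final concentrations and the axonemes may be damaged.

Put a fresh aliquot of models into the same calcium solution on a clean slide. If the extracted stock has been on ice, check a drop in your low calcium control and use it if it beats as usual. If it's sluggish or was left on the bench, extract more from the cold, undiluted sperm. Replace any working solution that also sat open by the lamp.

Seal the coverslip with petroleum jelly. An easy way is to smear a thin film on your gloved palm and scrape each edge of the coverslip across it before lowering it onto the drop, which gives you a spacer and seal together. Record within the first couple of minutes, at the same interval for each condition, and turn the lamp down between recordings.

Anything you filmed straight after mounting is still usable, as are the earlier slides, but exclude the later stoppage from your calcium results. If you make a new extraction, record a matching control with it.

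Should the sealed repeat also stop while its control keeps going, check the calcium solution's pH and remake it with fresh ATP. Most likely, though, one new slide will have you going again.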